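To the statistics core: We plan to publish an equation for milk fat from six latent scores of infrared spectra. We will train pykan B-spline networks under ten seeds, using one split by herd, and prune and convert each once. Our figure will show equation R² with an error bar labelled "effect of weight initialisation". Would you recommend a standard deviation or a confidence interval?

That label assigns all the scatter to the one thing you vary, although a second fitting stage lies between the seed and the score. If a stage is sensitive to tiny numerical disturbances, it adds scatter of its own. Pykan's selection and fitting of edge functions probably has this sensitivity: network R² can repeat to six decimals while the equations range from nearly identical to useless. Latent scores tend to convert more faithfully than single channels, but don't guarantee repeatability. Either bar could blame initialisation for variation that arises in conversion.

Please add about six identical runs for each of at least three seeds, including the worst and the published one, using both the same process and new ones. Confirm that the networks repeat, and retain every equation. Send us validation accuracy and fidelity, the R² of each equation against its network's predictions. We will provisionally count fidelity below 0.5 as failure. The figure should then show individual points in separate within-seed and between-seed panels, each with its median, range and failure count.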